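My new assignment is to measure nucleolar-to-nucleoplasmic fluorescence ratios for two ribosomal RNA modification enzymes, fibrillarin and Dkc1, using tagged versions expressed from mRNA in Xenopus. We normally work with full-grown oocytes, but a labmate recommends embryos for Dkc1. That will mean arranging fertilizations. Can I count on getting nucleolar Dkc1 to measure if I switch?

Yes. Tagged Dkc1 accumulates in embryo nucleoli, and I can plan on that from practical bench experience. In full-grown oocytes I'd expect it to enter the nucleus with no detectable nucleolar enrichment, so my ratio would make a real resident look like an outsider. Fibrillarin working there wouldn't change that.

I'll put both enzymes into embryos so they share a setting. I'll inject at the one- or two-cell stage, begin with the usual 100–500 pg, and image after gastrulation. Then I'll divide background-subtracted nucleolar intensity by background-subtracted nucleoplasmic intensity for each.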